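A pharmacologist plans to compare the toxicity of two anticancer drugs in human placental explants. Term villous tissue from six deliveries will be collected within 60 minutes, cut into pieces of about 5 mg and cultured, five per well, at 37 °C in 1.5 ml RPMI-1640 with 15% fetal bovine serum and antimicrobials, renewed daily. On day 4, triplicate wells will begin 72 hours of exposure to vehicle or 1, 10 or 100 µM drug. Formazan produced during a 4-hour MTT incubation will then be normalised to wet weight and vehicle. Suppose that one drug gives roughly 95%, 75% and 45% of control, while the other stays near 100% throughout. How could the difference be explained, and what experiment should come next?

If this comparison misled you, the likeliest hidden step would be deterioration before dosing, since normalising to vehicle sets even ailing tissue at 100%. However, small term explants with daily medium changes generally remain viable for a week. The syncytiotrophoblast degenerates early and regenerates from around day 4, which suits your timing. Both drugs also share the same baseline, so ageing alone is unlikely to produce a graded decline with only one. A substantial raw vehicle signal would confirm adequate metabolic activity.

MTT could also miss injury confined to the trophoblast, because stromal cells contribute signal. That limits claims of safety for the second drug, but does not erase the difference.

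The likeliest reading is that the first drug is more toxic to these explants, halving metabolic activity near 100 µM. It may accumulate more or attack processes essential to nondividing cells, while the second may be exported by P-glycoprotein or BCRP, bind serum, need activation or mainly kill dividing cells. Next, repeat the exposure and measure tissue and free medium drug concentrations by LC-MS, alongside hCG secretion, LDH release and cleaved caspase-3 staining. Lower accumulation of the second drug would justify testing efflux inhibitors, while similar accumulation would point to differing intrinsic sensitivity.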